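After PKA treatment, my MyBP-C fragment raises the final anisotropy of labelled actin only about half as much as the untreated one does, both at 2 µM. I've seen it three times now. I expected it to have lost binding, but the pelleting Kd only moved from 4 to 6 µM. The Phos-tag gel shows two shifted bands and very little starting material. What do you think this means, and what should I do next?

My best bet is that the phosphorylated fragment still binds but restrains actin less, since PKA reduces cardiac MyBP-C's effect on filament twisting. However, weaker binding could explain a good part of your result.

At 2 µM you are below both Kd values, so occupancy falls from about 33% to 25%, assuming the fragment is in excess and Bmax is unchanged. That predicts roughly 75% of the untreated response, against your 50%. The remaining gap is interesting, but a true Kd of 10 µM would close it, so check your confidence intervals. If you pelleted at a different actin concentration, either occupancy could also be off, because these apparent constants don't always transfer, even after correcting for depletion.

The most useful next experiment is to titrate both forms from about 0.5 to 30 µM, measuring anisotropy and pelleting on the same mixtures. Keep the actin at your anisotropy concentration, scaling up the volume if pellets are faint. Plot the anisotropy increase against measured fragment bound per actin, which separates three possibilities:

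1. If the phosphorylated form gives less signal at equal occupancy, it binds differently. Confirm with a second probe or a lifetime measurement, since a change in the dye's environment can alter anisotropy without changing filament motion.

2. If both forms fall on one curve, reduced binding explains it. Look for a lower Bmax, or a larger affinity difference with your labelled actin and anisotropy buffer, as this interaction is salt sensitive.

3. If the difference tracks turbidity, suspect bundling, which N-terminal fragments can cause and phosphorylation can reduce. Spin at 10,000 g for 15 minutes to pellet bundles, and check scatter with unlabelled actin. If you find bundles, compare the forms below the concentration where they appear.

The Phos-tag pattern suggests nearly all the protein is modified, in at least two states, though two bands needn't mean two sites. Intact mass spectrometry will count the phosphates, and more PKA or a longer incubation may give a more uniform sample.

Include a mock treatment without kinase, and exchange both samples into the same buffer. If the difference persists, reversing it with lambda phosphatase would tie it firmly to phosphorylation.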